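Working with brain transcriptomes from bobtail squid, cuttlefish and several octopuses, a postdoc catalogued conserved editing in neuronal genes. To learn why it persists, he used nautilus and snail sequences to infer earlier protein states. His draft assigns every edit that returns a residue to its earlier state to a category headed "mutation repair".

Most people would sort by ancestry first, but former tolerance of G fits useful editing equally well. He should pool the sites and suppose editability has no benefit. Of N strong recoding sites, at most NA then prefer A, where NA is the strong synonymous count multiplied by weak sites' nonsynonymous-to-synonymous ratio. Adaptation is supported if substitutions fall significantly below NA × RN + (N − NA) × RS, using background nonsynonymous (RN) and synonymous (RS) A-to-G rates. Because laboratories' findings remain contradictory, he should separately try other species sets and ancestral editing criteria.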